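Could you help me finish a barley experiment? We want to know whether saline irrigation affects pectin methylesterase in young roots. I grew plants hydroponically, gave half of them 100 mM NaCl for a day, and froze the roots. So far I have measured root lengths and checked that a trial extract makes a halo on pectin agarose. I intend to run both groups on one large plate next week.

Cast two gels, one with 100 mM added NaCl and one without, and run every extract on both. Extraction removes the root's ionic surroundings, so a single plate would miss salt stimulating enzyme already present. Prepare at least three independent extracts in 500 mM KCl instead of NaCl, load equal protein and buffer volumes beside boiled controls, and compare each extract's two halos. Then probe wall pectin from treated and untreated roots with 2F4 and JIM5 for increased de-esterification. The evidence for activation comes from Arabidopsis, so you need both checks before inferring it in barley.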